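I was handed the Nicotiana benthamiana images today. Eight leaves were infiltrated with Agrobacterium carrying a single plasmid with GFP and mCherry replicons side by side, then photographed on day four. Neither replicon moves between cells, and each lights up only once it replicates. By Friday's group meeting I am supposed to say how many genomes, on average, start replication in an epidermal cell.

The usual conversion is λ = 4 artanh(f), with f the double-positive fraction, but it assumes that both colours found equally often. Our shared plasmid only ensures that they arrive together. If one founds rarely, doubles dwindle and I could report half the true number.

So I need three tallies per leaf: green-only G, red-only R and double B. With independent Poisson founders, λg = ln(1 + B/R) and λr = ln(1 + B/G). On Friday I will present their sum, λ, alongside the green share, λg/λ, letting the cells tell me the balance.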